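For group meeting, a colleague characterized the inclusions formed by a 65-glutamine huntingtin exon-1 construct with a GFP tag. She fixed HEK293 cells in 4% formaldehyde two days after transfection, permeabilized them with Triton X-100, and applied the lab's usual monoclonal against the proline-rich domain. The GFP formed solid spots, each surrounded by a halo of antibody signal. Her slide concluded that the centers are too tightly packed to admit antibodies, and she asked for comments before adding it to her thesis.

The GFP shows that tagged protein occupies the centers. It cannot show whether antibodies get there, because an antibody that enters and finds nothing to bind is washed away and leaves the same halo. Another monoclonal against that very domain might label these spots throughout.

She should start by finding out where her clone binds, since "proline-rich domain" is too broad. Antibodies to its mixed segment usually give halos, whereas antibodies to its pure proline repeats can reveal interiors.

The essential experiment puts one of each kind on the same coverslip. They should come from different host species, with secondaries spectrally separate from each other and from GFP. She should keep her fixation, add an untransfected control and avoid retrieval, which might modify the feature under examination.

It is worth borrowing several proline-repeat clones. One that works on a shorter glutamine tract or in tissue may perform badly on her construct, so a single blank result would decide very little.

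For analysis, she should trace intensity through the middle of each inclusion in both antibody channels. Every inclusion seen in either should receive a ringed, filled or unlabeled score for each antibody. Her GFP will also expose any that both miss.

The thesis wording then depends on what she sees.

- If the new antibody fills the halos, she should drop the packing claim and write that rim and interior differ in epitope availability.
- If all clones leave halos, she should list restricted penetration, masking and loss of the epitope as unresolved alternatives.
- If she cannot get another antibody, she should state only that this epitope was detected at the rim, adding that the pattern is clone-dependent and does not demonstrate impermeability.

Even a filled center would not identify a special fold or say anything about toxicity. These staining tendencies rest on limited, largely descriptive imaging, which is another reason to test them on her own cells.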